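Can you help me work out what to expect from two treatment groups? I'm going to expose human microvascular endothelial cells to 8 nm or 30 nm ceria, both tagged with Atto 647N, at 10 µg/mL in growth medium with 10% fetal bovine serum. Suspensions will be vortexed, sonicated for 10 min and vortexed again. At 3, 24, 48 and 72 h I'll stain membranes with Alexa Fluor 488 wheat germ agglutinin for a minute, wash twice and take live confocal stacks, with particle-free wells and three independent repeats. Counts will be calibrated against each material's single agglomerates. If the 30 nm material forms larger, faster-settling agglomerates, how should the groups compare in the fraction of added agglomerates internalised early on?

Your particles start as a fixed mass, which sonication and serum turn into protein-coated agglomerates. Larger agglomerates will generally mean fewer objects per microgram, so each material needs its own denominator. They then have to cross a few millimetres of medium. As a rough estimate, diffusion moves them only a few tenths of a millimetre in 3 h, whereas ceria agglomerates several hundred nanometres across can settle from about half a millimetre to a few millimetres. More of the slower material therefore stays suspended and leaves with the washes.

At the cell surface, larger agglomerates could be harder to engulf. To reverse the ranking, that penalty would have to outweigh a delivery advantage that could easily be severalfold. Endothelial cells readily take up submicron objects, so this is unlikely unless you have clumps several microns wide. The membrane stain lets you separate those stuck outside from those inside.

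The dye could also alter how the cells tolerate ceria. However, both materials carry the same tag, both acquire a serum coat, and 10 µg/mL is a modest dose. It would take substantial, unequal injury within hours to change the ranking, which is unlikely. Equivalence to unlabelled ceria is a separate question from your comparison.

Inside the cell, agglomerates collect in endosomes and merge into unresolved spots. Calibrating intensity against each material's single agglomerates handles that merging and their different brightness reasonably well. Atto 647N is also stable and fairly insensitive to endosomal pH, so little signal should disappear early.

You should expect the 30 nm group to internalise a larger fraction of its added agglomerates at 3 h, and probably still at 24 h, mainly because more reach the cells. The gap may narrow by 48 to 72 h as the slower material arrives and division dilutes the load per cell. Absolute counts could still be higher for the 8 nm material, and the higher fraction would not by itself show that cells prefer 30 nm particles.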